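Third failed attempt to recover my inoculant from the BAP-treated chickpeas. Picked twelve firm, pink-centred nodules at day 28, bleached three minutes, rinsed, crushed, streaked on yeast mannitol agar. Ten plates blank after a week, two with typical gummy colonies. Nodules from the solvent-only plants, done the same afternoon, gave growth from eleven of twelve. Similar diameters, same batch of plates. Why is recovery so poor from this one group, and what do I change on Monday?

Most of the BAP nodules probably never contained your inoculant. Cytokinins can induce uninfected pseudonodules, and in chickpea these can have pink centres by day 28, so picking by size and colour does not ensure infection. Eleven recoveries from twelve controls show that your method works, and your two positives may be true nodules among empty ones.

Less likely, bleach penetrates BAP-treated tissue more easily and kills the occupants, or the nodules are infected but hold few viable bacteria.

On Monday, take twelve fresh nodules per group and bleach half for one minute and half for three, plating the final rinses to check for surface survivors. Halve each nodule aseptically. Crush and plate one half, then section the other, however pink, and stain with toluidine blue. Infected cells are large with dark purple contents, while stained walls alone do not count. Keep all plates, including the current blanks, for two weeks at 28 °C.

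No infected cells and no colonies means pseudonodules. Growth only after the short bleach, with a clean rinse, means you should keep the shorter time. Infected cells without growth at either time suggests poor viability. If the sections are ambiguous, run nodC PCR on saved crushes.

Also start uninoculated plants with and without BAP, since the same structures on BAP alone would confirm the cause. If you just need the isolate, restreak your two positives and check them against the original strain.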